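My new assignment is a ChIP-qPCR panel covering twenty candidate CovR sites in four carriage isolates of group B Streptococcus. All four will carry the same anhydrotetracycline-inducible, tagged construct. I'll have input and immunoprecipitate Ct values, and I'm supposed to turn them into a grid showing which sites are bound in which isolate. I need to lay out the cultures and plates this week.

An empty square in that grid could mislead me. In ChIP-seq of inducible CovR, one low dose can leave shared sites below the cutoff in one strain. My qPCR reads the same kind of pull-down, so I should expect that here too.

I'll grow replicates of every isolate at 50 and 200 ng/ml, alongside uninduced and untagged cultures. Primers must match all four genomes, and an unbound locus will help reveal extra background at the higher dose. With one cutoff throughout, isolates share a site if each passes at either dose. Faint signals stay unresolved.

Each culture also gets a Western for abundance and a Phos-tag gel for phosphorylation. Low enrichment might reflect phosphorylation, scarce protein or inefficient recovery. Findings on phosphorylation vary from lab to lab, and either a more or a less phosphorylated isolate can lose sites, so I must check ours.

I'll fill the grid with enrichment values, group promoter and non-promoter sites separately, and review the gels, gene content and sequences before marking any site isolate-specific.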